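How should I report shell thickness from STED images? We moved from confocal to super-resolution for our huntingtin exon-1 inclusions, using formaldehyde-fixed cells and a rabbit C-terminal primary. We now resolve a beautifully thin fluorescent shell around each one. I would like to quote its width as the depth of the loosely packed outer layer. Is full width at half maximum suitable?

That width describes where your antibody binds, which needn't reflect packing at any resolution. Other clones can stain such inclusions throughout. Add a pure proline-repeat antibody from a different species, without antigen retrieval, and plot both signals across each center. Test a few clones, as some fail on particular samples. Signal inside your shell argues against IgG being shut out and points to different epitopes being available inside and outside. Shells with every clone leave the explanation unsettled. Meanwhile, call your measurement the width of C-terminal labeling.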